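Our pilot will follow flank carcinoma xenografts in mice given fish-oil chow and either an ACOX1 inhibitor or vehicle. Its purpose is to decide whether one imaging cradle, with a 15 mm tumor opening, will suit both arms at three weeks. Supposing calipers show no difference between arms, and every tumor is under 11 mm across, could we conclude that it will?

**Best answer.** An all-inclusive measurement misleads when you attribute it to just one of the things included. Infrared estimates of polymer bonded to cellulose, for instance, run high when trapped polymer particles contribute.

Your tumors may well have hidden contributors. This diet and inhibitor can deplete cancer cells while fluid, necrosis and possibly stroma seem to sustain the bulk, so an efficacy claim would need non-necrotic, pan-keratin-positive cells scored across whole sections.

But you are asking whether a lump fits through an opening. A millimeter of fluid needs as much clearance as a millimeter of cancer, so outside dimensions are exactly what matters. Yes, trust the calipers and use one cradle.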